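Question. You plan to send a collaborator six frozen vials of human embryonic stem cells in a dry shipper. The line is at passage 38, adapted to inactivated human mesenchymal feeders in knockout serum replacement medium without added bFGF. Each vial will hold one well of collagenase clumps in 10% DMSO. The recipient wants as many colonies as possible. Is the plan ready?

Model answer. The harvest follows a convention established under different growth conditions. Such conventions guard against a particular weakness, and where that weakness matters less, their costs can outweigh their protection. Here, clumps guard against the death of isolated cells, but probably supply fewer colony founders and admit cryoprotectant unevenly. The recipient could get sparse plates and blame the journey.

On these feeders, Accutase single cells give more colonies after thawing than collagenase clumps, without ROCK inhibitor, although the evidence is limited. Disperse each well in 1 ml of Accutase at 37°C, starting with nine minutes, then dilute, strain, spin and freeze one well per vial. Before shipping, compare trial thaws from both harvests, and check markers and karyotype. Tell the recipient to use the same feeders and add no bFGF, which lowers recovery on them.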